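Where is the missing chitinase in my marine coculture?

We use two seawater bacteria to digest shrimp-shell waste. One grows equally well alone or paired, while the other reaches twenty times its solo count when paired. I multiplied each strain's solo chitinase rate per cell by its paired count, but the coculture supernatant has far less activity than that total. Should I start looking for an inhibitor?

Check the expectation first. You assumed that twenty times the cells make twenty times the chitinase, but accumulated enzyme can level off. For a curve V(n) = un/(K + n), where u is the ceiling and K the half-saturation density, your calculation gives (K + paired count)/(K + solo count) times the correct contribution. Here that could approach twentyfold.

Blend solo supernatants to confirm that dilution-corrected rates add. Chitinases can act synergistically, which would rule this approach out.

Next, grow both strains separately across their observed densities, holding chitin and harvest time constant. Support the weak grower with graded doses of partner spent medium, ultrafiltered and confirmed free of activity. Fit both the curve and a proportional line, since your strains may not saturate.

Total the curves at paired counts (P) and solo counts (S), and benchmark against the simple sum of solo measurements, which S should match. With uncertainties, report P − S as the growth effect and measured activity minus P as apparent secretion change. Pursue inhibition only if a shortfall survives beyond counting and calibration error.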